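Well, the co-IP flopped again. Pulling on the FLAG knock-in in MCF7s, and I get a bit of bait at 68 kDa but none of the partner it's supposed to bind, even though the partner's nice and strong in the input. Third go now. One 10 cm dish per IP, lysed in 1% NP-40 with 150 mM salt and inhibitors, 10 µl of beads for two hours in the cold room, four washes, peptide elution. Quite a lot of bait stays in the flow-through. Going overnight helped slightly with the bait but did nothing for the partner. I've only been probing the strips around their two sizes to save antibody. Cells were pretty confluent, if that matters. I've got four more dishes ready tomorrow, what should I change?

My best bet is that you're recovering too little bait to see the partner, since usually only a fraction is in complex. The flow-through points to poor capture, and peptide elution may lose more. Next likeliest is that the complex falls apart during lysis or washing.

Tomorrow I'd do this:

1. Use two dishes per IP, ideally 70 to 80% confluent. Lyse one pair in your current buffer and the other in 0.3% NP-40, 150 mM salt and 10% glycerol, with inhibitors. Keep each pair to about 1 ml total.
2. Increase to 30 to 40 µl of the same beads per IP for three to four hours. Overnight gained little and gives complexes longer to dissociate.
3. Wash three times, quickly and cold, using your current buffer for the first IP and 0.1% NP-40 for the gentle one.
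4. Elute in 30 µl of sample buffer without reductant at 70°C for ten minutes, then remove the beads and add DTT. This limits heavy chain contamination.
5. Run 10% of the eluate for bait and the rest for partner, alongside matched input and flow-through. Probe the whole membrane once, since strips can miss a shifted form. A sealed pouch saves antibody.

Include parental lysate if available, as you'll need that control to trust any partner band. If you kept the old beads, boil them to check for uneluted bait.

If the partner appears in both IPs, yield was the problem. If it appears only in the gentle one, it was stringency. If bait still stays in the flow-through, the tag may be masked, so pull with an antibody against the bait or partner.

Strong bait without partner would send me to crosslinking intact cells with 1 mM DSP in PBS for 30 minutes, quenching with 20 mM Tris and reducing before loading. Also check whether the interaction needs a stimulus or occurs on chromatin, which would call for Benzonase and magnesium during lysis.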